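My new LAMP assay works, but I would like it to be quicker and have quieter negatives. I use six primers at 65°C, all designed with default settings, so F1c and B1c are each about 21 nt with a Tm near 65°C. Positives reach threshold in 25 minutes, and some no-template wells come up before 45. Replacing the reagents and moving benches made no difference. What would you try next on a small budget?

I would spend it on four FIP/BIP pairs with much shorter stems. Another default design would keep F1c and B1c in the same narrow range, although they often perform better well below it. They pair within a single strand, so a two-strand Tm probably underrates their stability.

Leave F2, B2 and the other four primers alone. Take bases off the 5′ ends of both stems to reach these approximate targets, calculating nearest-neighbor Tm for the stem only.

| Length of each stem | Tm |
|---|---|
| 17 nt | 57°C |
| 15-16 nt | 52°C |
| 14 nt | 47°C |
| 12 nt | 40°C |

Allow extra bases in AT-rich regions, and check the complete oligos carefully for dimers. Going down to about 10 nt tends to slow the reaction.

Record replicate positive and no-template wells for 90 minutes. Judge each pair on its worst negative, then let speed decide among the cleanest. If all remain dirty, try another target site.

The evidence for these ranges is narrow, so check your choice with about 20 negatives and serial dilutions in your sample matrix.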